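A polygenic gene-by-environment test can detect an interaction that really runs the other way. A common test multiplies an interaction score for outcome Y, built from variant-by-exposure effects, by measured exposure E. When Y instead modifies genetic effects on E, accounting for about a tenth of E's variance, this test consistently gives false positives, so you pursue the wrong trait as the modifier. This is known from traits simulated on human genotypes. Be alert whenever your exposure is a heritable trait that the outcome could influence, especially if both directions test significant.

The cause is arithmetic. If E contains g×Y, where g is a genetic value, the interaction score picks up g, so its product with E contains roughly g²×Y, which covaries with Y. Robust standard errors and replication are therefore unlikely to help. **Put E's additive polygenic score in the product instead**, because it does not contain g×Y. This holds false positives near 5%. It also prevents those that strongly exposure-dependent residual variance produces with continuous outcomes.

1. In a discovery sample, run a variant-by-E interaction scan of Y and an additive scan of E. In a separate target sample, compute Y's additive and interaction scores, S_add and S_int, and E's additive score, S_E. An 80:20 split is workable.

2. Test **S_int×S_E** in place of S_int×E. A workable model is Y ~ S_add + E + S_int + S_int×S_E + covariates.

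3. Swap the traits and repeat both scans and the test. Correct for all pairs and both directions.

4. Treat significance in only one direction as suggestive for real traits, since the other test may have lacked power.

5. On your own genotypes, simulate no interaction and a plausibly sized one-way interaction in each direction, matching your traits' heritabilities, correlation, skew or prevalence, and residual variance pattern. Run both products both ways to measure false positives and power.

For continuous traits, the substitution controls false positives and keeps adequate power at genetic and residual correlations from 0 to 0.8, given tens of thousands of people, exposure heritability near 0.5 and a large interaction. With weaker scores, smaller effects, skewed traits or two-way interactions, simulate those conditions before trusting it. For binary outcomes near 10% prevalence, it still guards against reversal but has low power. If the outcome is binary and the direction is known, keep S_int×E: with main effects for E and both of Y's scores, that test is already calibrated, and it is more powerful for continuous exposures. When the direction is in doubt, use the exposure score, and report the direction as unresolved unless your simulations show about 5% false positives and useful power both ways.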